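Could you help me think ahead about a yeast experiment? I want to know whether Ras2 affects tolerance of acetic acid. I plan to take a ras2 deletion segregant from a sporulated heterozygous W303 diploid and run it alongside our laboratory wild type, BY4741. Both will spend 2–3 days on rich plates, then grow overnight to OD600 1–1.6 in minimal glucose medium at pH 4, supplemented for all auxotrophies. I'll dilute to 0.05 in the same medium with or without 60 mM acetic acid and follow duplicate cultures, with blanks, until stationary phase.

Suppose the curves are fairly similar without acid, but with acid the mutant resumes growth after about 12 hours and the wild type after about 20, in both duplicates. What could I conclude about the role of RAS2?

Your mutant is W303, but your wild type is BY4741, an S288C derivative. These backgrounds differ at thousands of sites, including stress-related genes such as SSD1, and in their auxotrophies. Supplementing the medium does not remove those differences, and they could easily shift an acetic acid lag by eight hours. Similar growth without acid offers little reassurance, because variation in acid uptake, export or pH recovery may only show under stress. Duplicates simply repeat the same confounded comparison.

You could conclude that this W303 ras2 isolate resumes growth sooner in acetic acid than BY4741, but you could not attribute that to RAS2. Lower Ras/PKA signalling might well improve tolerance, yet you could get the same curves if the deletion did nothing.

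Your diploid already provides the right control. Compare three or four ras2 segregants with RAS2 sisters from the same tetrads, matching auxotrophic markers where possible. If the shorter lag follows the deletion, and RAS2 on a centromeric plasmid reverses it, you can conclude that Ras2 delays adaptation under these conditions.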